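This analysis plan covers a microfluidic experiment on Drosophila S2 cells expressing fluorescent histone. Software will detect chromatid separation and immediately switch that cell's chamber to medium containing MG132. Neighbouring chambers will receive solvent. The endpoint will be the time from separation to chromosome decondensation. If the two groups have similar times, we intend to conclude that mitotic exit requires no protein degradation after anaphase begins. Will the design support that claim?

Most people would first compare the two sets of exit times and rely on the fast valve to guarantee prompt inhibition. That comparison cannot support the claim. In S2 cells at 25°C, 20 µM MG132 added at onset does not stop exit, although cells entering anaphase 30–60 minutes after dosing arrest there for hours. Inhibition probably takes too long to build up, and the valve controls only when the drug reaches the outside of the cell. The plan will therefore begin with a timing pilot.

1. We will mark many metaphase cells in drug-free medium at 25°C and image them at multiple positions. The number will allow for losses to metaphase arrest.
2. After the first five-minute acquisition round, we will switch to 20 µM MG132, with parallel chambers receiving vehicle. Some chambers will retain the onset trigger for comparison.
3. We will record each cell's interval from drug arrival to anaphase onset and continue filming for several hours.
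4. We will classify whole movies as normal exit, metaphase arrest or anaphase arrest. The last means that chromatids remain separated and condensed long after controls have exited. Such cells often revert to a metaphase-like state, so final frames will not suffice.
5. We will plot outcome against the interval. Normal exits at short intervals followed by anaphase arrests at longer ones will confirm a lag and define the window in our device. If early dosing yields only metaphase arrests, we will examine the onset-triggered cells. If nothing arrests at any stage, we will check drug activity and dose.

The main analysis will start from cells entering anaphase 30–60 minutes after addition, with that window adjusted to the pilot. We will judge the need for proteolysis from this cohort against vehicle, and report onset-triggered exits as information about drug timing.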